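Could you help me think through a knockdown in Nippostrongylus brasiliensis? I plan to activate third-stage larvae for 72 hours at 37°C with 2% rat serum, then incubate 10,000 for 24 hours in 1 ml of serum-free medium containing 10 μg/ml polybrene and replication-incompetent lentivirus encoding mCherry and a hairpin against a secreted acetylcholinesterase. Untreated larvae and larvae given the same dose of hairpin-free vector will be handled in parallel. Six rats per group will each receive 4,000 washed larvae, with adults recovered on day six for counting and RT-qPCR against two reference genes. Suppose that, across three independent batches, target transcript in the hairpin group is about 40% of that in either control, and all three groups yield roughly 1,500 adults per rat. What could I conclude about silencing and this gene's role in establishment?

You could conclude that the hairpin lowers the target transcript by about 60% in day-six adults, and that this degree of silencing has no detectable effect on establishment.

The hairpin-free vector group makes the reduction attributable to the hairpin, since those larvae received the same virus dose and polybrene yet kept normal transcript levels. Could the treatment itself have harmed the larvae or slowed their development? If that mattered here, the vector control should differ from untreated larvae in recovery or expression, and it matches them in both. All groups return roughly 1,500 of 4,000 larvae, or about 38%, which also argues against appreciable loss of the most strongly silenced worms. Three independent batches and two reference genes make the expression result credible.

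The conclusion about function applies to partial knockdown. The remaining transcript may supply enough enzyme, and this worm secretes several acetylcholinesterases that could overlap in function. Normal transcript levels are therefore not needed to establish adults by day six, although the gene has not been shown to be dispensable.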